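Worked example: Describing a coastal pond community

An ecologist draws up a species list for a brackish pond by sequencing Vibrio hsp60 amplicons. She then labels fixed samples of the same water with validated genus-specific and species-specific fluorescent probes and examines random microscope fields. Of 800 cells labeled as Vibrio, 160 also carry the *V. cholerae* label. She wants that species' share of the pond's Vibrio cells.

The estimate is 160/800, or 20%. Had the fraction come from hsp60 read counts, it would probably be too high, since *V. cholerae* tends to yield disproportionately many reads, possibly owing to primer affinity and its copy of the gene on each chromosome. Here, sequencing supplied only the species list. Both numerator and denominator are cells seen under the microscope, and a cell is tallied once regardless of its hsp60 content. The ecologist therefore reports the ordinary proportion without adjustment and estimates its uncertainty from replicate water samples.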